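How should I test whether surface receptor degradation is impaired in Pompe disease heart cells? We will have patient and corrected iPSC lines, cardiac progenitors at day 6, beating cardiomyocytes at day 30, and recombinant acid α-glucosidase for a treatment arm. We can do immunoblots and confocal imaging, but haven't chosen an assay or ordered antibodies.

You are asking about an entire transport network, and any assay will sample only part of it. Cargoes differ in how they enter and get sorted, and cells change as they mature. A fault confined to one branch or stage is invisible from the others.

If you took the customary EGFR assay and your quickest cells, the progenitors, a normal result might lead you to dismiss both the disease effect and the therapy.

There is modest evidence for this in another storage disorder, mucopolysaccharidosis VII. Its neurons can clear EGFR but fail to clear the coxsackievirus and adenovirus receptor (CAR), probably because CAR enters through lipid rafts. Enzyme repairs that defect, and progenitors lack it. Pompe cells may behave differently, so treat this as a reason to look.

Order antibodies to both receptors, and compare corrected, patient and treated cardiomyocytes at day 30. Use EGF for EGFR and recombinant canine adenovirus type 2 fiber knob for CAR, in separate wells. Start with 200 ng/mL for 15 minutes at 4°C, then chase at 37°C without ligand until corrected cells show clear loss. Co-stain with LAMP1 to check lysosomal delivery. If just one receptor persists, call it a cargo-selective endolysosomal defect and assess rescue on that receptor.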